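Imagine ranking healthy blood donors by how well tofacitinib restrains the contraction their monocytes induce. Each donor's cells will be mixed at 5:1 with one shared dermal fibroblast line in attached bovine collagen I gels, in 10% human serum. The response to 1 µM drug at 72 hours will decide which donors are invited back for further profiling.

Ordinarily one doses at casting and ranks the responses, but that schedule leaves these gels contracting strongly, even though tofacitinib added at 24 hours strongly inhibits them.

Each measured response thus reflects both donor and schedule, and a weak early response cannot identify an insensitive donor. To separate the two, split every donor's gels between addition at 0 and 24 hours, then calculate (vehicle contraction − treated contraction) / vehicle contraction for each time. Rank donors on the 24-hour addition, and call nobody unresponsive unless both timings fail despite suppressed phospho-STAT3.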